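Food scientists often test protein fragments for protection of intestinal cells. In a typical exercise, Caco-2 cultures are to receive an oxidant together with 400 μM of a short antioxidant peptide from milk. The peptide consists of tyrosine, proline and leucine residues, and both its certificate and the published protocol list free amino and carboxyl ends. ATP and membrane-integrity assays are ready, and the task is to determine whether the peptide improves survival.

A hasty protection result can assign an effect to the wrong molecule. This happens when a short peptide with terminal cysteines is published in acetylated, amidated form but purchased with free ends. At hundreds of micromolar, the uncapped version may damage cells instead of rescuing them, although the evidence is limited and a side-by-side titration is needed to confirm it.

The milk peptide contains no cysteine, and its ends match the protocol. That concern therefore does not apply, and the material should be used as supplied, with no capping or reduction step.

Proceed with an ordinary protection assay. Prepare cell-free blanks, untreated cells, oxidant-only wells and a peptide dilution series spanning 400 μM, with and without oxidant. Keep the solvent, cell density and exposure time constant. Express ATP as 100 × (treated − blank)/(untreated − blank), and assess protection at doses where peptide alone leaves roughly 90% or more. Higher ATP and better membrane integrity than in oxidant-only wells, repeated across independent cultures, support the conclusion that the peptide improves survival.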